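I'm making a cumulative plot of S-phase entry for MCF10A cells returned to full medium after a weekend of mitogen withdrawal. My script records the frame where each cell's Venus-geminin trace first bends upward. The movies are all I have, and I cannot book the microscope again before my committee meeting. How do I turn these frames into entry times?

Convert the frames to hours since release, then shift the curve one hour later. The bend reports APC/C-Cdh1 inactivation. It is a good proxy for replication in cycling MCF10A, but cells emerging from starvation need roughly another hour before they incorporate detectable EdU.

Say in the legend that the shift is assumed, since it is a lightly tested population estimate. Alternatively, leave the curve unshifted and label it "APC/C-Cdh1 inactivation." When you can image again, end a movie with a short EdU pulse and see how long after the bend median EdU leaves G1 background.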